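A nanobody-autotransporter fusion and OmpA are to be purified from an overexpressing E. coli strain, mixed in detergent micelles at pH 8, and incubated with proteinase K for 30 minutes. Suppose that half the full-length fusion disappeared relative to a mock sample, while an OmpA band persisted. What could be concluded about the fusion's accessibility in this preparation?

Model answer: A hardy control beside a diminished target raises the possibility that treatment reached material meant to be sheltered. In whole cells with difficult fusions, OmpA can largely survive while soluble periplasmic SurA nearly halves, probably because the envelope leaks. A halved fusion band then proves no display, which requires greater loss than SurA's and surface staining.

That ambiguity depends on an enclosed pool behind a barrier that can fail. Purified proteins in micelles have neither an envelope nor a periplasm. The ordinary reading therefore holds, with no leakage control needed: about half the fusion was accessible and cleaved within 30 minutes under these conditions.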